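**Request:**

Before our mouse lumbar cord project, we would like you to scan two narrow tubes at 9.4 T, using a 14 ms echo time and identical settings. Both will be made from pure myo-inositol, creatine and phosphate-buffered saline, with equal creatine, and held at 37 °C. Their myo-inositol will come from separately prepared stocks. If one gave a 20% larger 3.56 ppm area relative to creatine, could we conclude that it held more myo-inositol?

**Reply:**

Reading an amount from one spectral window can mislead, because everything resonating there is added together. In living lumbar cord, glycine appears to supply most of this peak. A rise during autoimmune encephalomyelitis is therefore more plausibly glycine than myo-inositol, and cannot itself show gliosis.

That confusion requires a second compound at the same frequency, and your recipe contains none. There is no glycine, creatine's signals lie near 3.0 and 3.9 ppm, and the salts add nothing in this region.

Provided the difference exceeds scan-to-scan variation, you could conclude that the tube holds about 20% more myo-inositol. We will integrate the region as usual and send you both ratios.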